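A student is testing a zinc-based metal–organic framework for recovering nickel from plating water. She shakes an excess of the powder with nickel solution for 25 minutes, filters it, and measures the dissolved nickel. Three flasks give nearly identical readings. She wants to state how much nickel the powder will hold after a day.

**Is her result a safe minimum?**

No. Frameworks that transform can release captured metal despite excess sorbent and matching replicates. Copper uptake by ZIF-8 can settle 20–25% below its 30-minute value.

**What should she measure?**

She should sample frequently for two hours, then at 6 and 24 hours, watching for dissolved nickel to rebound. Once successive late readings agree, uptake equals the concentration drop times volume, divided by initial sorbent mass.

**Could she simply subtract a quarter?**

No. Findings vary between laboratories even for ZIF-8, so she must check her own material.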